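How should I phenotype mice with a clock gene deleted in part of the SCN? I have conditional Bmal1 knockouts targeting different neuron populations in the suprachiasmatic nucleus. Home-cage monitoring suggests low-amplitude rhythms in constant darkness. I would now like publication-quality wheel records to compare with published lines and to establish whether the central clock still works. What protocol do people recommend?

Best answer: Be prepared for the wheel rhythms to be worse. When Bmal1 is missing from vasopressin neurons, a weak home-cage rhythm usually survives, yet most mice stop running rhythmically about 10–20 days into darkness. Deletion in neuromedin S neurons behaves similarly. Your verdict can thus hinge on the assay and the days scored, which makes the first three steps the most important.

1. Compare lines, including published ones, only at matching times in darkness and with matching assays.
2. Collect about four weeks of data, since a fortnight can miss the decline.
3. Give every mouse two chi-square periodograms of equal length, one early and one covering the final week. Otherwise, good initial cycles can carry the entire record.
4. Find the breakdown on each actogram and state the fraction rhythmic per window. Make sure controls pass in windows that short and mutants run enough to be judged.
5. Log movement or temperature simultaneously, ideally adding a group without wheels. If only running fails, suspect that output. If all readouts fail only in wheel cages, suspect wheel access. If both groups fail, suspect time in darkness.
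6. Examine the SCN before declaring it stopped. In PER2::LUC slices, follow shell and core separately, cycle by cycle, because a period change that is stable in the animal may be brief and regional in culture.
7. Resolve disagreements with cell-specific fiber photometry. Subtract a 24-hour moving average, smooth the trace, and place each peak midway between an upward zero crossing and the next downward one. The intervals between peaks are your periods.

The evidence is thin, labs disagree, and wheels have not been proven to cause the loss, so use step 5 to check your own lines. Strongly rhythmic mutants are less of a worry, as their period changes can agree well across assays.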